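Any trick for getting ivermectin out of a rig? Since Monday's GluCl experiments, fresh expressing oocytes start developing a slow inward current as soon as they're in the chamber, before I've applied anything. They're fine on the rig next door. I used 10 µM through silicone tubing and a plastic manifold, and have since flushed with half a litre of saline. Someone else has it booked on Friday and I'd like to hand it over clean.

Replace the silicone tubing. Ivermectin soaks into it and leaches back out, and nanomolar traces open GluCl almost irreversibly, so more saline won't get you there.

1. Discard all exposed tubing, disposable reservoirs, stopcocks, agar bridges and chamber grease. Swap the manifold too if you have a spare.
2. Wash what remains with warm laboratory detergent, then give glass, PTFE and polypropylene parts three 10 minute soaks in fresh ethanol. Stick to detergent for acrylic or unidentified plastic, since alcohol can craze it. Remember the bath electrodes and suction tip.
3. Rinse thoroughly with water, fit new lines and flush with saline.
4. By Thursday, clamp a fresh GluCl oocyte for 15 minutes, using saline that has stood in the lines for an hour. A flat baseline followed by a normal glutamate response means you can hand it over.
5. If the current still creeps up, try another oocyte with a new line straight into the chamber. A flat baseline implicates the manifold, while continued creep points to the chamber or bath electrodes. Replace or borrow that part.

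Next time, give ivermectin its own PTFE line that bypasses the manifold, and rinse it with ethanol straight afterwards. For most GluCls, 1 µM is plenty.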